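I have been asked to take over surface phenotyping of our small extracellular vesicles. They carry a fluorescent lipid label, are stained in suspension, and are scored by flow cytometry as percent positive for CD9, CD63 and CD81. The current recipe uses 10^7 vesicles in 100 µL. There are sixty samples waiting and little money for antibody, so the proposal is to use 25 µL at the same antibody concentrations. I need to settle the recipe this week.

On paper, antibody would still far outnumber epitopes. That does not guarantee complete labeling, though. Putting the same vesicles in a quarter of the volume can cut the CD63-positive percentage about fourfold while CD9 and CD81 hold steady. I would see two reassuring markers and mistake the third for biology. Doubling the antibody concentration may not fix it, so a flat titration at 25 µL would prove little.

I need a pilot for each antibody. I will split one preparation and cross 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles, in both 25 and 100 µL, gating against an isotype at each concentration. I will compare percentages, since intensity can stay flat while they change. The recipe will be the cheapest condition that more antibody, more volume and fewer vesicles all fail to improve.

If CD63 needs the room, I can try 2.5 × 10^6 vesicles in 25 µL and confirm agreement with the full reaction. The evidence for this effect covers few reagents and one vesicle source, so my own pilot must decide.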